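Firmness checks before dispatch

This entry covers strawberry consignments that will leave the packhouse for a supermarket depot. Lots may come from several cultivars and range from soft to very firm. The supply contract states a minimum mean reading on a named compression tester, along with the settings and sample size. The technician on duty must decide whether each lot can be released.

Use the contract's tester, because its reading is itself the requirement.

1. Calibrate it and apply the agreed settings, so that your figures are comparable with the depot's.

2. Measure the specified sample from across the lot, so that the mean is representative. Hand scores are unnecessary. They matter in genetic studies of soft to very firm families, where they reveal associations that a compression tester misses, but dispatch involves no genetic question.

3. Record the mean for traceability, and release the lot if it meets the minimum.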